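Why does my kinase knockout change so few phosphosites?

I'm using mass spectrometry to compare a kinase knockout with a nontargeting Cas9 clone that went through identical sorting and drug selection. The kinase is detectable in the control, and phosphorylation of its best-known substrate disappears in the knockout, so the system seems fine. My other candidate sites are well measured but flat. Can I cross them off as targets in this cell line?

Best answer: First find out how much kinase your control has relative to the cells you started with. Selected clones can run far below that level while remaining detectable and functional. An excellent substrate may need only a trace of kinase, whereas poorer substrates could already be at background in your control. Knocking out the remainder would leave those sites flat, however many injections you ran.

Put your control, any sibling clones and a dilution series of parental lysate on the same western, with a total-protein stain. Choose clones close to the parent, then repeat the measurement with parental cells included and everything stimulated alike. Normalize each phosphopeptide to its protein's abundance, and inspect several accepted substrates.

If sites are high only in the parent, titrate the kinase back into the knockout up to parental abundance to see whether dose explains them. Acute depletion in the parent helps test compensation, which is another plausible cause.

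The evidence for weak controls is limited to one cell line, and yours may be fine. Keep your candidates until you have checked.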